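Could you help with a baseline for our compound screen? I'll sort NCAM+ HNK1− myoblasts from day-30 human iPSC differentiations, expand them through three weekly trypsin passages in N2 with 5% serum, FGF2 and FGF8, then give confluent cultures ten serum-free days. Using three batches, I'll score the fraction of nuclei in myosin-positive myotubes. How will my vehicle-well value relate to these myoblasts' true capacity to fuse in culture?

Your vehicle value should be a fair estimate of how well these myoblasts fuse under your culture conditions. Sorting for NCAM+ HNK1− cells enriches the myogenic population and removes much of the neural crest contamination, confluence supplies the necessary cell contact, and ten days without serum gives competent cells ample time to form myotubes.

The expansion could undermine that reading if it left the cells senescent or dying, because you would then be measuring a worn-out culture. That would require them to exhaust their growth capacity within about three weeks. Three weekly passages amount to roughly five to ten population doublings at ordinary split ratios, which is a modest demand on young, fetal-like myoblasts derived from iPSCs. Serum and FGFs support their proliferation and restrain premature differentiation, and brief trypsinisation is routine for them. Loss of myogenic capacity is mainly a concern with much longer expansion. Your assay also begins only once the cells have grown to confluence, which a seriously failing culture would struggle to do.

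For the baseline, count nuclei within myosin-positive cells containing at least two nuclei, and divide by all nuclei in the same fields. Keep the seeding density, passage number and vehicle concentration the same as in the compound wells. Average the wells within each batch, report the mean and spread across the three batches, and compare each compound with vehicle wells from its own batch and plate. Expect a value well below 100%, since even healthy myogenic cultures retain unfused reserve cells and mononucleated myocytes.

Three passages are unlikely to depress that figure appreciably, so you can use it as the cells' normal fusion level in this medium and as the baseline for your screen.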